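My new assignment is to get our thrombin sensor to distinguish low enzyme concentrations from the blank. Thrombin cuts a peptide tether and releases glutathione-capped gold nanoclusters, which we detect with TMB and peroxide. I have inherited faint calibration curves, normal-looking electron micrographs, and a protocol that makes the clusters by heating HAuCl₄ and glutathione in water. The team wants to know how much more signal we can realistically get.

The signal depends on how fast each released cluster oxidizes TMB, so I should start there. Ours grow without base, near pH 2, and normal micrographs cannot exclude a weak catalyst. Longer color development would also raise the blank.

I will remake them from 2 mM gold and 3 mM glutathione, adding seven NaOH equivalents per gold to reach pH 10 before heating for 24 hours at 70 °C. Then I will add our cysteine-terminated peptide to the crude mixture at about 0.5 mM, heat for 12 more hours, and exchange into phosphate-buffered saline on 10 kDa filters.

Free clusters should be around 30 times faster, but I will only forecast a severalfold signal gain for the assembled sensor. Even that is tentative, since peptide attachment may affect it. To find out, I will build a control sensor from unadjusted clusters by the same attachment route. With gold matched, I will run both thrombin calibrations and read the released clusters near pH 3 in TMB with 1 M peroxide, using blank-corrected initial slopes at 652 nm.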